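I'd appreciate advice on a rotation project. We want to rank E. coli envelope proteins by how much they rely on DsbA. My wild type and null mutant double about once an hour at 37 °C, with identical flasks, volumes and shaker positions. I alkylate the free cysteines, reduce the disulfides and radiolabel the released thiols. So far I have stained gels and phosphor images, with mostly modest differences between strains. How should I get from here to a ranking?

Most people would rank those differences directly, but that understates dependence for any protein that can oxidize unaided in air. Identical flasks simply give both strains the same ample oxygen. For a stable protein, the reduced fraction is roughly its oxidation half-time divided by the sum of that half-time and the doubling time. With hourly doubling, a background half-time of a few minutes leaves less than a tenth reduced.

You need new cultures, and the first step matters most.

1. Grow both strains at 37 °C in MOPS-glucose in completely filled, sealed 15 mL screw-cap tubes. Grow an aerated pair in parallel, with independent replicates of everything.
2. Start thinly so that most protein is made after oxygen drops. Try OD600 0.01–0.02 without shaking, though that starting point is untested.
3. Read density from spare tubes, leaving the harvest tubes shut. Collect at OD600 0.4, or earlier if your pilot curve plateaus.
4. On opening, immediately mix 1.8 mL with 200 µL of ice-cold 100% (w/v) TCA. Leave it on ice for at least 20 minutes.
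5. Alkylate, reduce, label and run gels as you do now.
6. Normalize label and stain to EF-Tu, GapA, AhpC and GroEL, because scaling to total label would shrink real differences.
7. Calculate label per protein, and rank by wild type over mutant within each oxygen condition. Keep reproducible ratios of 1.5 or more, checking localization and conserved cysteine pairs. Examine missing spots too, as they may be degraded substrates.

The oxygen effect has little replication behind it, so let OmpA be your check. It should stay oxidized in wild type, lose some label in the shaken mutant, and lose far more in the sealed mutant. Otherwise, look for bubbles, oxidants in the medium or slow handling. Present both rankings, since sealing also changes metabolism and a protein that needs DsbA there may manage without it in air.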